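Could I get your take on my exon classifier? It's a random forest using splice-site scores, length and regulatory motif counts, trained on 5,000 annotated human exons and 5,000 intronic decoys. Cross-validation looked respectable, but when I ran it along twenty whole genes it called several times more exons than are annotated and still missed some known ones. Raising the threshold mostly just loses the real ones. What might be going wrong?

Most likely it's class imbalance. You trained at 1:1, but pseudoexons greatly outnumber real exons, so even a small false positive rate swamps you. Your decoys may also be too easy, especially if they lack plausible splice sites.

To tell these apart, compare false positive rates on held-out decoys and whole-gene candidates. Similar rates implicate imbalance, while a jump implicates the decoys. Either way, generate negatives with your scanning procedure, retrain with high-scoring false calls added, and evaluate precision and recall on held-out genes.

Check whether the missed exons are first or last exons, which lack one splice site and need separate treatment. Also collapse overlapping calls.

Real exons tend to have more enhancers and fewer silencers than their flanks, so try adding (exon − flank) / max(exon, flank) for each list's motif coverage, using 100 intronic bases per side, excluding splice signals.

If precision stays poor, add SpliceAI scores for wider context or, for coding genes, conservation and reading frame compatibility.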